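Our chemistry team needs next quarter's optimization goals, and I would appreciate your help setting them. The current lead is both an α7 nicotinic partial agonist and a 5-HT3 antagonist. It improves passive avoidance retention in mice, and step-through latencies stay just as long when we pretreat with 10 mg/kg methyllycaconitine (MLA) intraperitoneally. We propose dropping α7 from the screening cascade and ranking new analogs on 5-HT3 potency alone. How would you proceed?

Rewriting the cascade now could discard the very activity that improves retention. Brain MLA levels tend to be under a tenth of plasma levels, and your dose may leave more than 80% of α7 receptors available. Some agonists aid memory while occupying well under a fifth. That MLA estimate is uncertain and outcomes differ across laboratories, so establish blockade in your own mice before changing goals.

First, obtain a blocker capable of filling the brain's receptors. This matters most. The silent agonist NS-6740 desensitizes α7 while barely opening it, and you can expect roughly 98% occupancy from 10 mg/kg subcutaneously.

Second, show in vitro that it suppresses the lead's α7 currents, and profile it at the lead's other targets. It inhibits 5-HT3A at micromolar concentrations, which could complicate your comparison.

Third, determine occupancy in a separate cohort of about four mice per dose, copying the behavioral route and interval. Expose forebrain homogenate to 0.5–1 nM tritiated A-585539 at 4°C for five minutes and filter. Obtain specific binding by subtracting what remains with excess MLA, then compute percent occupancy as 100 × (1 − treated specific binding/vehicle specific binding). Vary the incubation time to detect dissociation, which causes underestimates.

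Fourth, repeat passive avoidance with a nearly saturating blocker dose and a low, dependable dose of the lead. Try the blocker at 40 minutes and the lead at 30 minutes before training.

Fifth, require that the blocker affects neither retention nor exploration on its own, and that it cancels a standard α7 agonist's benefit with the same timing.

If the lead stops working, keep optimizing α7. If it still works under confirmed blockade, lowering the priority of α7 channel activation is reasonable, although that does not establish 5-HT3 as the mechanism. Consider a knockout test before dropping α7 altogether, because NS-6740 may leave other forms of its signaling intact.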